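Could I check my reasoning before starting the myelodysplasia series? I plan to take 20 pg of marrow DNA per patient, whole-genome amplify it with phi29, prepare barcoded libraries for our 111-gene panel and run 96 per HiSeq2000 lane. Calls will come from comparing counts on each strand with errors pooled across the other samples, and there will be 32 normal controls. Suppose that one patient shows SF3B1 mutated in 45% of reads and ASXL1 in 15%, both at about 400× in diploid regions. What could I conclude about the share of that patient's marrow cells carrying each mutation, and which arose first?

You couldn't conclude either the cell shares or the order from that input. Normally, for heterozygous mutations, 45% and 15% would suggest about 90% and 30% of cells, with SF3B1 first and ASXL1 in a subclone.

But a diploid cell holds roughly 6.6 pg of DNA, so 20 pg is three cells' worth, or about six copies of each locus. One mutant molecule in six gives 17%, and a mutation truly at 15% would be missed altogether nearly 40% of the time. Would phi29 at least preserve the proportions you sampled? With so few templates, whichever copies prime early can dominate, alleles drop out, and an early copying error could even resemble your ASXL1 call.

Reading at 400× only measures that distorted product precisely. Both strands will carry the distortion, and neither the pooled background nor the normals can correct random events in one tube.

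I'd start with tens of nanograms, since 20 ng supplies roughly 6,000 copies, and skip amplification where possible. That patient would need retesting from the original DNA.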